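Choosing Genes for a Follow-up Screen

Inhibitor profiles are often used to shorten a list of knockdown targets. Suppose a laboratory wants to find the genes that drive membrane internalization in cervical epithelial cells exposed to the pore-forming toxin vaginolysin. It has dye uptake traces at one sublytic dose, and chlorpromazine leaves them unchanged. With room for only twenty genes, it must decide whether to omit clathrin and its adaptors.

Measure permeabilization under toxin and inhibitor together before dropping any gene. Separately harmless treatments may cause injury in combination, masking inhibition and sending the screen after the wrong targets. How widely this happens is unknown, so each cell system needs checking.

Compare vehicle, each agent and the mixture at the original and several lower toxin doses, counting propidium iodide-positive cells during uptake. Base the shortlist on doses that stimulate uptake with less than about 5% permeabilization and no drug-added damage. If inhibition emerges there, keep the clathrin genes. Omit them only after several validated perturbations fail in intact cells.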